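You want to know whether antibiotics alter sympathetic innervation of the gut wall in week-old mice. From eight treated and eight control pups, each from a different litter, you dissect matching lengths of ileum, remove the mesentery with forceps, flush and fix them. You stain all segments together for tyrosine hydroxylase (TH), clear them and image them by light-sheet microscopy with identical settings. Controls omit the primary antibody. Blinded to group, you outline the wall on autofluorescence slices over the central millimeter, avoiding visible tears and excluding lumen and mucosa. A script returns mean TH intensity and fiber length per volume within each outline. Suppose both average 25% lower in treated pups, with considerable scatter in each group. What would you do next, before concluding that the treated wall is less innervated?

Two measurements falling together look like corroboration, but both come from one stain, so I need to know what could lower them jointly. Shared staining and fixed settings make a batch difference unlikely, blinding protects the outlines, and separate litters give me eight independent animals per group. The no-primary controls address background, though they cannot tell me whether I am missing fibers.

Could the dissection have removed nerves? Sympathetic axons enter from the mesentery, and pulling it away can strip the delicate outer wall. Would avoiding visible tears have excluded that? Muscle that separates along a tissue plane could leave smooth submucosa, which I would outline as the outer surface. The richly innervated myenteric plexus would be gone, so fiber length and probably mean intensity would fall together. A few peeled segments could shift a group of eight and add scatter, even if antibiotics had no effect on fragility. The same dissection could also leave bright incoming bundles against the wall, where an outline drawn on autofluorescence might include them. I cannot tell the size of either error from the script's output.

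My next step is to reconstruct each segment in three dimensions from autofluorescence and TH, still blinded, and inspect every side for steps where the muscle ends. I will keep only wall with both plexuses present, including weakly stained areas whose layers are intact, and cut out bundles that can be followed in from outside. Then I will remeasure, comparing the excluded fraction between groups. If the deficit persists beyond the scatter, I can report fewer TH-positive fibers in the treated wall.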